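Change which part of a thing you observe, and the thing itself will seem to change. Pig intestine used for tissue scaffolds has smooth and wrinkled areas that support cells unequally. If two detergents are each tested on a different area, their ranking can flip, and using more pigs only repeats the error.

Ancient dental plaque sets a similar trap across time. Two related bacteria, one lacking certain virulence genes, can be mistaken for a single species. Because their proportions differ between old and modern samples, that species appears to have acquired the genes recently.

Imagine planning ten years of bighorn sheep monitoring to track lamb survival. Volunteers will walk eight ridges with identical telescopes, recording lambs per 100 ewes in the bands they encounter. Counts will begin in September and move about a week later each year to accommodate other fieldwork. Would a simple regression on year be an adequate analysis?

Nothing guarantees that the same kinds of animal will be encountered as the calendar slides, and any turnover will enter the trend. Ewes with and without lambs resemble the two bacteria, while year is tied to date as detergent was to area.

In caribou, the observed proportion of young can grow through autumn even as calves die, possibly because mothers join visible groups late. Whether sheep do likewise needs checking, but if so, a decline could vanish. Later counts cannot be assumed to err low.

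No regression can separate date from year when they advance in lockstep, so repair the schedule. Hold one count in the same week annually, and add early and late counts in several autumns to estimate the daily slope. Adjust any delayed count by that slope times the delay, and believe a trend only if it survives both of the slope's confidence limits and sampling error.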